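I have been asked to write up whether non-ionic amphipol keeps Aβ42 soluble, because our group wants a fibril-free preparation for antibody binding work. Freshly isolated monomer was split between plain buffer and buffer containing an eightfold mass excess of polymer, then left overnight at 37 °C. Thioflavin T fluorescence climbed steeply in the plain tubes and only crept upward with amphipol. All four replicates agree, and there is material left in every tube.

What matters is that the polymer met monomer. Fibrils can grow abundantly under those conditions while the dye barely responds, possibly because amphipol covers its binding grooves. All four replicates would share that error. The evidence for this is narrow and the coating is unproven, so I need to look at our own samples.

I will take both conditions at the same time point, dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. Then I will compare several fields by electron microscopy. I also need a polymer-only grid, since empty particles can resemble oligomers.

Abundant fibrils would mean the dye is under-reporting. If there are none, I will identify the soluble species by size exclusion chromatography and limited proteolysis.

If oligomers would suit the antibody work, I should form them in dodecyl phosphocholine, add amphipol, and then remove the detergent with adsorbent beads. That order can keep the peptide fibril-free, with much the same dim reading. For now, my summary will say only "reduced thioflavin T fluorescence."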